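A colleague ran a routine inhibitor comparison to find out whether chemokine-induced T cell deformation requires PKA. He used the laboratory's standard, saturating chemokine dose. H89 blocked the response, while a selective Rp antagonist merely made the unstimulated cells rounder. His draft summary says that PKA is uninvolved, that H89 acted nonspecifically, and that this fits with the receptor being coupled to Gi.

Review: The summary should say "unresolved" until the comparison has been repeated with a weaker stimulus. The rounding suggests that the antagonist works against resting cAMP levels. Because the two molecules compete, it may lose its hold when cAMP increases. Gi coupling offers no assurance against this, as CXCL12 elevates cAMP in CEM T cells within seconds to tens of seconds, in part through calcium.

He should hold the antagonist steady and step the chemokine down, including a third or a quarter of the present dose, while preserving a clear control response. The quantity to compare is the shape change from each treatment's own baseline.

Inhibition at the lower dose would implicate PKA, provided that biosensor imaging places its activation before deformation and that Ht31, which disrupts PKA anchoring, also inhibits while its inactive control does not. Both doses belong in the report.

Support for this mechanism comes mostly from pharmacology in one line, so he should check PKA activity directly. Deformation with PKA demonstrably switched off would justify his original reading.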